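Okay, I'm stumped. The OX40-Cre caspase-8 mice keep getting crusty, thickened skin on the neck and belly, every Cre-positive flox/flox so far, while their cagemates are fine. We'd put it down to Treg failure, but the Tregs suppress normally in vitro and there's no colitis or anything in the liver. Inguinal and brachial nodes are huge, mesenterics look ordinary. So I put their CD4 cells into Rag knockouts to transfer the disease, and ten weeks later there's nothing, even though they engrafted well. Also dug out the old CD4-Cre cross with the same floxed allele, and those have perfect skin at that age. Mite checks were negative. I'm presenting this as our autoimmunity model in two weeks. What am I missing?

You're probably deleting caspase-8 in the skin itself. OX40-Cre also recombines extensively in epidermis and hair follicles, and keratinocyte caspase-8 loss causes inflammatory skin disease. That fits the enlarged skin-draining nodes, failed transfer and healthy CD4-Cre mice, which also delete in Tregs.

- This week, PCR for the deleted allele in sorted CD45-negative, EpCAM-positive epidermal cells, including unaffected skin, with B cells and Cre-negative epidermis as controls. Whole skin would mislead because it contains T cells.
- If you have a reporter cross, look for labelled keratin 14-positive cells in sections.
- Start reciprocal marrow chimeras, allowing 8 to 12 weeks for reconstitution. I'd expect disease to follow the host. If it follows the marrow, look at other OX40-expressing cells, such as ILCs.
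- Longer term, cross onto a Rag-deficient background. If lesions persist, even with slower onset, T cells aren't required.

I wouldn't call it autoimmunity yet. Present it as dermatitis with a suspected keratinocyte origin.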